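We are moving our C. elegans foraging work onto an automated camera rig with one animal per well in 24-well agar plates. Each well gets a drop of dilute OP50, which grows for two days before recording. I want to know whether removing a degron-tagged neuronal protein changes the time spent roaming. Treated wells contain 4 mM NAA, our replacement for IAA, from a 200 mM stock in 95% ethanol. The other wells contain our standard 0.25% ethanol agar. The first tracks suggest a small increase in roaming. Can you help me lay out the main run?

Most people would fill the rig with NAA and control wells, trusting that dropping IAA protects the bacteria, but at 4 mM that trust is misplaced. Both free acids, delivered in ethanol, support thinner lawns than the water-soluble salt K-NAA. Roaming responds to food, so your camera could be recording a difference in the patch.

Give the first run to a comparison of K-NAA and IAA. Track tagged and untagged animals on each, and on each one's solvent control. For unexplained reasons, these auxins can yield different phenotypes, with no consistent winner. This is the most important check on a shift as small as yours.

Make the K-NAA at 250 mM in water and refrigerate it at 4°C. Once the agar cools to roughly 50°C, add 0.4 mL per 100 mL for 1 mM, or 1.6 mL for 4 mM. Unsupplemented wells are its controls.

Use 1 mM initially, imaging the neurons at 0, 30, 60 and 120 minutes. Increase the dose only if depletion falls short.

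For any ethanol stock, multiply its ethanol percentage by the final auxin concentration and divide by the stock concentration. Yours gives 95 × 4 ÷ 200 = 1.9%, over seven times your control. At 1 mM, the matching control would be 0.475%.

Before loading worms, photograph identically seeded plain, solvent and auxin wells. Add K-NAA wells with matched ethanol to distinguish solvent from chemical form. The lawn difference rests on limited observation and may vanish at lower doses. Unequal patches call for less auxin, K-NAA or equal drops of concentrated bacteria.

Lastly, express background-corrected neuronal fluorescence as a fraction of the untreated mean, since whole-worm readings include gut glow and understate depletion. Image untreated worms with and without TIR1 too, as your baseline animals may already be missing some protein.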